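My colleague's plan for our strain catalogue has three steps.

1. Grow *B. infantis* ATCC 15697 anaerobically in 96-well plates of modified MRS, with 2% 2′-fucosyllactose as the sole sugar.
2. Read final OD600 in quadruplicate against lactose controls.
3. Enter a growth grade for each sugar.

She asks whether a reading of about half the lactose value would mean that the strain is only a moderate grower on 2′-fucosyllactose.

That reading would establish growth, but it would not justify “moderate”. In modified MRS, this strain's final OD can be nearly halved at 2% 2′-fucosyllactose compared with its peak at 0.4–0.8%. Replicates at one dose cannot expose that shortfall. Its cause is unknown and probably isn't simple acid accumulation, so take pH readings before offering that explanation.

Please expand step 1 to cover 0.2, 0.4, 0.6, 0.8, 1, 1.5, 1.8 and 2%, holding medium strength constant. Base the catalogue entry on the top of that curve, and record the dose with it.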